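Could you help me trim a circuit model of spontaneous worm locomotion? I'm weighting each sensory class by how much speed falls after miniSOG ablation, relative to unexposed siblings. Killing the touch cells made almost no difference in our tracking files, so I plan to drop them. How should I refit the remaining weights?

Hold off on refitting, because that zero may be false. Touch cells carrying miniSOG can leave worms sluggish before any exposure, giving ablation little to remove. Not every lab sees this, so check your strain. Track unexposed carriers alongside background-matched worms without the transgene, using hermaphrodites left quietly on a bacterial lawn. Include a mec-4 loss-of-function mutant to verify that slowing shows up. If carriers start out slower, keep the touch cells in your model and mark their weight unknown. Estimate it afresh using a line that moves normally before illumination.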